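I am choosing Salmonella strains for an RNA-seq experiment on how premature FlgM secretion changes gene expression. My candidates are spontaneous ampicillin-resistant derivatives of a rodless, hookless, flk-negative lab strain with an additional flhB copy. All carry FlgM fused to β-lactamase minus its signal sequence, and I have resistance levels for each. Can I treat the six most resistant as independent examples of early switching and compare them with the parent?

Resistant colonies arise whenever the fusion reaches the periplasm by any path. With extra flhB hiding the commonest mutants, around half may be secY (prl) strains exporting it unchanged through Sec, so ranking by resistance could have you profiling cells that never switched.

Test fliP knockouts first, setting aside candidates that remain resistant and checking their secY. Sequence fliP, fliQ and fliR in the rest, verify that resistance needs fliK, and group the original strains by allele. Partly impaired pores let FliK trigger switching with nothing built, so expression differences could also reflect weakened export.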